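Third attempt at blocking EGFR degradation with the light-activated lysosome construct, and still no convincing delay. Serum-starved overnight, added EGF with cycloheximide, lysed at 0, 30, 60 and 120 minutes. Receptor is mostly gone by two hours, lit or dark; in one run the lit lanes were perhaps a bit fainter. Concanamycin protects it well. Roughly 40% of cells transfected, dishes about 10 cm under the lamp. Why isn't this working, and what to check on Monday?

Most likely the blot is hiding a partial effect, or the construct isn't raising pH. The untransfected 60% degrade EGFR normally, so even halving degradation in the rest would preserve only about an extra fifth of the starting signal. Concanamycin acts on every cell and shows that the assay works. The construct may even be acidifying, though one faint run is weak evidence for that.

On Monday, I'd work through these in order:

1. Check the plasmid map. Lysosomal Arch-type pumps generally acidify and could speed degradation. So can lyso-ChR2 while the V-ATPase is active, even though it conducts protons. To raise pH, you'd want the lysosome-targeted chloride pump NpHR3.0, a halorhodopsin. These directions may vary with cell type, so confirm yours in step 4.
2. Measure the light at the dish, at about 470 nm for ChR2 or 590 nm for halorhodopsin. For NpHR3.0, I'd start with 80 ms pulses at 5 Hz and about 2 mW/cm², increasing as needed. Use an LED array if the lamp falls short, and check the medium temperature, since warming could also explain fainter lanes.
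3. Add 1 to 5 µM all-trans retinal to both lit and dark dishes during starvation, because serum-free medium may leave the opsin short of chromophore.
4. Test whether pH moves under your lamp, and which way. LysoTracker in a colour distinct from your tag will reveal a large change, with concanamycin as the control, but a ratiometric dextran is better for small ones. Image promptly, before pH recovers.
5. If pH rises, repeat the time course on coverslips. Light from 30 minutes before EGF through to fixation, stain for EGFR and LAMP1, and compare transfected cells with their untransfected neighbours.

Retention only in lit, transfected cells means dilution was the problem, and sorted cells or a stable line should rescue the blot. Normalize to total protein and concentrate on 30 to 90 minutes, where a delay shows best.

If pH rises but EGFR still disappears, the shift is probably too small, or it misses the late endosomes where degradation begins. I'd then use 10 to 20 mM ammonium chloride with washout for a reversible block.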